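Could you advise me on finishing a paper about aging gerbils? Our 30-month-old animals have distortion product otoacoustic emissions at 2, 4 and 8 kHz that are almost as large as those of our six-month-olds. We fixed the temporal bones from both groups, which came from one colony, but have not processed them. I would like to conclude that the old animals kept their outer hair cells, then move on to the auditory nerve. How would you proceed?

Count the cells before making that claim. In old mice, emissions can stay nearly normal with half or more of the local outer hair cells gone, particularly apically. Those proportions may not apply to gerbils, but your tissue can tell you.

Label whole mounts with phalloidin and anti-myosin VI. Count outer hair cells per 100 micrometers from apex to base, locating your three frequencies on a gerbil map. Express each old density as a percentage of the young mean there. Believe verified low counts even where the emissions look excellent.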